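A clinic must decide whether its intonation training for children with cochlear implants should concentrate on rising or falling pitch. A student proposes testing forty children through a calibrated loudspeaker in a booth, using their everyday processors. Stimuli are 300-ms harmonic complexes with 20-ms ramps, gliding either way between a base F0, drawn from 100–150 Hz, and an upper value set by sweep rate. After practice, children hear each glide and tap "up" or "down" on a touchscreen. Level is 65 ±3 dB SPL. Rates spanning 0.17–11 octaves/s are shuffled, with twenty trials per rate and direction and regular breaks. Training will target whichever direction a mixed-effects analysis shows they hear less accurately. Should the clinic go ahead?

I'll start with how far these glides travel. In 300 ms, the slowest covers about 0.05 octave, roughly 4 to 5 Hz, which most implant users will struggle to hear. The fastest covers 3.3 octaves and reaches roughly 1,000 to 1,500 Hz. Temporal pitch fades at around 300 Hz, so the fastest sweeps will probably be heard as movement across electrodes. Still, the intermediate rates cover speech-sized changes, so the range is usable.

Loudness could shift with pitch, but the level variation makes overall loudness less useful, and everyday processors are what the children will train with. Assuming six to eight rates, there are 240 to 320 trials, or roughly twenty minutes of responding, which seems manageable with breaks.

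What else could a child use to choose a button when direction is hard to hear? "Up" and "down" also suggest high and low, so the child may report overall pitch. Drawing the base F0 at random makes height uninformative, but does not stop anyone from using it. Here every glide extends upward from its base, so the steepest are also the highest. A fall from above 1,000 Hz could be called "up" simply because it sounds high. Children sharing that habit would appear to have a deficit for falls, and subtracting one constant bias would not fix it, because the pull changes with rate and base F0.

I would change the task before going ahead. Play a reference glide, then its copy and its reversal in random order, and ask which differed. All three cover the same F0 range, so overall height cannot favour an answer. Train both directions unless rising and falling targets give clearly different thresholds.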